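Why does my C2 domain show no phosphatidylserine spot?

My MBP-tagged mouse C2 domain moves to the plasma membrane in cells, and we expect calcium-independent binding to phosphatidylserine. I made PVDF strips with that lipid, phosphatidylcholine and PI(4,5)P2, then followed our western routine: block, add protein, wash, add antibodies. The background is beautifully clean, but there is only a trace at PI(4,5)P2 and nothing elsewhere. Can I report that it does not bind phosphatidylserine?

Not yet. The western habit of blocking first can make a real lipid interaction disappear. One possible explanation is that blocker arriving early physically shields the head groups. Repeat the experiment so that the strip meets your domain and the blocker at the same moment. The blocker is in such excess that background should stay low.

Start with new PVDF strips. Apply 0.5–1 µL drops of each lipid in 65:35:8 chloroform:methanol:water, in tenfold steps from 10 down to 0.01 mg/mL, and allow 30–60 minutes for drying.

Meanwhile, freshly dissolve BSA to 3% in PBST, which is PBS plus 0.1% Tween 20. Don't use last week's bottle, as stale buffer can cause failure. Add your domain to 1–5 µg/mL. **Put the dry strip straight into that solution, with no earlier block.** Leave it rocking for 1.5 hours at room temperature, or overnight at 4°C.

Rinse in four changes of PBST, 10 minutes apiece. Follow with an hour of anti-MBP and an hour of HRP-conjugated secondary, both in blocking buffer at room temperature, with the same washes after each. Take an unsaturated chemiluminescence image.

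For controls, keep phosphatidylcholine as your expected nonbinder, and add a solvent spot, an unrelated MBP fusion and an established phosphatidylserine binder. Should the signal be weak, increase the lipid concentration, because larger drops mainly make wider spots and more protein can create spurious ones.

The evidence behind this advice is narrow and mostly qualitative. You can test it yourself by running replicate strips in both orders, with identical protein incubation times, in a single exposure. Do that too if you switch to nitrocellulose, Tris buffer or commercial strips, where the benefit is unestablished. Finally, a spot can mislead in either format, so back up any new binding with liposome sedimentation.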